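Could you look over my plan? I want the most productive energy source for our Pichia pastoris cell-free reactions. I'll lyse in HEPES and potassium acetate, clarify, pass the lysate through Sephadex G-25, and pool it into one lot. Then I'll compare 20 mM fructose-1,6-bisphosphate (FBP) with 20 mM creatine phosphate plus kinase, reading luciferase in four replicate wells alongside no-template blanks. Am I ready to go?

Batch variation is the usual objection, but with one pooled lot it can't explain a difference between your arms.

My concern is that two quite different systems get only one set of circumstances in which to perform. A method's customary conditions may be near ideal for one and far from ideal for the other, and ordinary controls won't reveal it. For example, the protease caspase-8 looks feeble against the protein gasdermin E in standard buffer, yet cuts it much better under mild acidity. Nobody knows why, but the standard assay sells it short.

Your customary condition is the G-25 step. The creatine system is self-sufficient, whereas FBP has to go through the lysate's glycolysis, and the column probably removes small molecules needed for that. You would most likely see creatine phosphate win and drop FBP prematurely.

Please hold back half the clarified lysate, with no column and no dialysis. In Pichia this can flip the result, leaving FBP with roughly twice the yield, although that margin isn't well established. Don't count on spiking the filtered material with NAD and phosphate, which doesn't appear to rescue it. Nor should you add NAD to the crude half by habit, as it can cut yield.

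Run both sources in both halves at 35% lysate, keeping your reporter and blanks. Then tune FBP together with magnesium, buffer and nucleotides, tune creatine phosphate separately, and compare each at its best.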